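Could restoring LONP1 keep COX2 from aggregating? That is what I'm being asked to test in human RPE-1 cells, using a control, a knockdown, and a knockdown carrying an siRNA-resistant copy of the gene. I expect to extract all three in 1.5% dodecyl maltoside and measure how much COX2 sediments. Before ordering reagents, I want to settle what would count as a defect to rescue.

I should sonicate all three extracts in their detergent before spinning, using eight 5-second pulses on ice and keeping unsonicated aliquots alongside. Mild extraction leaves COX2 in the pellet of LONP1-depleted human cells, but sonication reduces it, unlike CLPX and TID1, which remain insoluble. Skipping that step could make me overstate the defect.

For each sample I'll divide pellet signal by pellet plus supernatant. I'll claim rescue of strong insolubility only if the knockdown still exceeds the control after sonication and restoring LONP1 brings that excess down.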